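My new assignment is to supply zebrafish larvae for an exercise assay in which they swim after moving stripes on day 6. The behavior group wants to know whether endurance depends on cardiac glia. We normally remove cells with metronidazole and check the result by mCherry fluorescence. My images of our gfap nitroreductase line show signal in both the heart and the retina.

These fish must see, and a bath would damage their retinal glia. I will inject metronidazole into the caudal vein during days 3 to 5, which can deplete heart cells without detectable retinal loss. Whole-body dilution does not rule this out, because the heart meets the bolus first. Nor does entry into the eye guarantee a damaging dose there. I will compare both organs' mCherry with that of vehicle-injected siblings and keep the lowest effective dose. Sparing is thinly documented, so I will also inspect the brain and spinal cord.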